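A mutation may weaken a protein without silencing it, and amplification can hide the weakness. An overexpressed β2 adrenergic receptor with an "uncoupling" mutation reaches the cell surface poorly, yet still gives a substantial calcium signal. Probably a few surface receptors suffice, because each sets off an amplifying cascade. The label predicts far more loss than the readout shows.

**Exercise**

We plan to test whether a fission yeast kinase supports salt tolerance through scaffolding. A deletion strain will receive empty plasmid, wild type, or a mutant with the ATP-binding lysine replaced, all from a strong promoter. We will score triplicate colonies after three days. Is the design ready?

**Solution**

One substitution is being treated as total inactivation, although abundant protein can compensate for feeble activity. The lysine mutant corresponds to the receptor, and growth to the calcium signal. Any leak would favour a false verdict of scaffolding.

Whether this kinase leaks must be measured, but LKB1 gives grounds for suspicion. Its lysine mutant, K78I, reportedly retains around 10% activity and restores transcription and anti-PD-1 sensitivity, though not tumour growth control. Those responses probably need little catalysis, and inactive D194A resembles the knockout transcriptionally. So add the equivalent magnesium-binding aspartate mutant, match protein levels, and measure substrate phosphorylation with sensitivity below 10%. Claim independence only if a verified inactive allele rescues.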